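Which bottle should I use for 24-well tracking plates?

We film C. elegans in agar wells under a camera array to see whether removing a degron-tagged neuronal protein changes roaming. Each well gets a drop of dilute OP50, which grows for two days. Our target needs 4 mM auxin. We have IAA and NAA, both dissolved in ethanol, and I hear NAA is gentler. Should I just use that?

Most people would reach for NAA, but at 4 mM either ethanol stock can give poorer lawns than the potassium salt, K-NAA, dissolved in water. Scarcer food can itself change roaming. The evidence is limited and does not separate solvent from acid form, so compare identically seeded wells, including K-NAA with matched ethanol.

Then track a pilot on both K-NAA and IAA, with each one's solvent control and untagged worms. They can produce different phenotypes, and neither wins consistently. Do this before believing a small or absent change in roaming.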